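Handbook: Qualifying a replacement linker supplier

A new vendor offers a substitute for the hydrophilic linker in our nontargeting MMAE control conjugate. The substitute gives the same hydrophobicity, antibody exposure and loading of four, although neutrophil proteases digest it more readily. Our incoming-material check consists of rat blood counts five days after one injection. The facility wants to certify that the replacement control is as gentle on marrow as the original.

1. Extend the check to four weekly intravenous doses of 10 mg/kg, comparing old conjugate, new conjugate and vehicle. One injection mainly seems to reveal hydrophobicity-related toxicity, so it could pass a linker whose cleavage causes gradual damage.
2. Judge neutrophils and reticulocytes just before the final dose on day 22 and on day 29, because any separation is expected late. Confirm it with day 29 marrow sections.
3. Withhold certification if the substitute causes greater depletion. Evidence for this schedule is scant, so keep monitoring counts during longer use even after a pass.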